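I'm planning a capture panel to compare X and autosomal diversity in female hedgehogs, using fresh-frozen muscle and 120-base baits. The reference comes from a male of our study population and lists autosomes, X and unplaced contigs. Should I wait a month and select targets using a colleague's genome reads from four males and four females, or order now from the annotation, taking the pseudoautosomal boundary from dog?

Bait mismatch is the usual concern with capture, but a reference from your own population should keep it small.

What matters more is that ordering now means trusting labels that cover fewer chromosomes than the sequenced animal had. Pieces of an unlisted chromosome don't necessarily get discarded, and they can be stitched into the listed ones. If that happened to your male's Y, some baits would have no true target in females. You would lose those loci, or collect reads from related sequences and mistake their differences for diversity. A boundary from dog couldn't reveal this.

So wait for the reads. A reference with no Y can contain megabases of it within X or even an autosome, although for yours that is only a suspicion. Normalise each animal to its autosomal depth and plot the sexes in windows along every chromosome, keeping sites with zero coverage. Average each unplaced contig separately. Take X targets where the female:male ratio is near two, and autosomal targets from autosomal windows near one. Treat ratios below about 0.3 as candidate Y, and confirm them by PCR, which should give a product only in males. Real Y can score higher, so leave ambiguous windows off the panel as well.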